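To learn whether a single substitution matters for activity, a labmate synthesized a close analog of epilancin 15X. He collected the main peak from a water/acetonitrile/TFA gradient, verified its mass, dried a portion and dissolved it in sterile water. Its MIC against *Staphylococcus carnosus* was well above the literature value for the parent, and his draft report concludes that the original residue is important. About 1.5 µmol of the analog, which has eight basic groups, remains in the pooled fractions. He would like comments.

The conclusion is premature because he tested the trifluoroacetate salt. This counterion stays with basic residues through freeze-drying, and it makes even unmodified epilancin 15X appear considerably less potent. It does so at concentrations that would not trouble the bacteria alone. Neither redrying from water nor recalculating the molecular weight deals with it.

The essential repair is at least three lyophilizations from 2 mM HCl before the stock is made. The acid expels trifluoroacetate as volatile TFA. He should budget four to five days and proceed as follows.

1. Dilute the remaining fractions with water so that they freeze solid, lyophilize them, and set aside a small untreated sample.
2. Redissolve the bulk in 2 mM HCl. Multiplying micromoles by basic groups and halving gives the milliliters for one equivalent: 1.5 × 8 ÷ 2 = 6. About 12 mL therefore supplies two equivalents. Keep the acid dilute to protect the dehydroamino acids.
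3. Snap-freeze in liquid nitrogen and dry fully on the lyophilizer overnight.
4. Perform steps 2 and 3 at least two more times, and put the parent peptide through the same treatment.
5. Make stocks in sterile water and quantify them, as handling losses and the lighter counterion invalidate earlier figures.
6. Verify integrity by mass spectrometry and trifluoroacetate removal by ion chromatography or fluorine NMR.
7. Assay twofold dilutions from 20 to 0.01 µM in brain-heart infusion broth, using 10⁵ CFU/mL for 18 hours at 37 °C. Expect the parent's MIC to be around 0.16 µM.

How much the analog will improve cannot be predicted, since the limited evidence concerns the parent and establishes no fold change. Replicates of the untreated sample at the same molar concentrations will answer that. If the exchanged analog consistently trails the exchanged parent by more than one dilution, he can reasonably attribute the gap to the substitution.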